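Sample preparation often takes away more than intended, beginning with whatever is least firmly attached.

When the bacterial complex formate hydrogenlyase is purified in an oxygen-free chamber containing hydrogen, it keeps its hydrogenase activity but sheds almost all of a loosely bound subunit. Hydrogen possibly loosens the contact. The good activity gives no warning.

Likewise, ultrasonic cleaning of deeply laser-patterned electrodes removes fragile pieces of the pattern along with the debris. They store less charge while appearing undamaged. The mechanisms differ, but in each case the surviving bulk hides the loss.

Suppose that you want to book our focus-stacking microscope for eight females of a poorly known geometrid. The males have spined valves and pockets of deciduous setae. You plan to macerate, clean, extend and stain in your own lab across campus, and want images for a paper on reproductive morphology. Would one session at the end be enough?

That schedule puts all the handling ahead of the first record. Any setae received from males would be your loose subunit, and the clean cuticle your seemingly perfect electrode. Your images could understate transfer, and no later booking would recover the original arrangement.

We don't know that your species is affected. Our caution rests on limited observation of Mimallonidae, whose females can hold apparently male-derived setae in pouches and lose most on extension.

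Book time to dissect at our microscope, allowing three image sets per female. Bring the abdomens macerated but retracted, with no brushing or flushing. Take submerged dorsal and ventral stacks, then extend slowly, saving any contents for comparison with the male's setae. Repeat the stacks to check for loss, and only then clean and stain for the final set.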